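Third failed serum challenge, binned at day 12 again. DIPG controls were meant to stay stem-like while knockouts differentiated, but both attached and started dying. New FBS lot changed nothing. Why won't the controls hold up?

Most likely you're stopping too early. H3K27M controls also attach and die back in serum, but after two to three weeks rare survivors can regrow floating spheres, while knockouts that have lost stemness stay flat.

- Seed one million cells, never exposed to serum, per uncoated T25 in DMEM/F-12 with 10% FBS, without B27 or growth factors.
- Change half the medium every two to three days, returning floating cells. Count spheres at weeks four to five.
- Harvest spheres and adherent cells separately, since adherent controls can silence your target and resemble knockouts.

Not every line regrows spheres, so pilot controls alone first. If nothing survives, keep B27 and your usual base medium, and try laminin with 0, 1, 5 and 10% FBS, with and without growth factors. Stain for SOX2, OLIG2, GFAP and cleaved caspase-3 on days 3 and 7, since attached cells can still be stem-like. If no serum dose works, compare genotypes in stem medium with and without BMP4.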